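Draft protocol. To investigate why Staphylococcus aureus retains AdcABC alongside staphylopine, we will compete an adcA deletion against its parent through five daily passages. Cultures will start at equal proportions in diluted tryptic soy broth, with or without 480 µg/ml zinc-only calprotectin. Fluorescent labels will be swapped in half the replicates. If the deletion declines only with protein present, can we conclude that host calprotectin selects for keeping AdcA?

Comments. A fitness cost from the labels is the obvious concern, but the swap covers it.

More troubling is that the selecting agent is an edited version of the one named in the conclusion. Deleting one of an agent's functions doesn't merely subtract a pressure. Whatever that function suppressed can become a new pressure, favouring different genes.

In these cultures, manganese and ferrous iron escape capture. They probably make staphylopine a poorer source of zinc, although the responsible metal is unknown. The deletion depends on that source, so it could lose ground at every passage for a reason that native calprotectin would remove. We would then credit the host protein with selection arising from our alteration of it.

The decline would show an advantage for AdcA in the variant's metal environment only. An adcA mutant that lags there can match its parent under wild-type protein, so revise as follows.

1. Run the main competition with wild-type calprotectin, choosing doses from a pilot that spans no inhibition to strong inhibition of the parent.
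2. Keep every passage in 38% broth in buffer, with about 2 mM calcium and 1 µM each of added manganese and zinc.
3. If supplies permit, add both single-site variants at matched concentrations, analysed as separate environments.
4. Claim selection by native calprotectin in this medium only if the deletion declines in the wild-type arm.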